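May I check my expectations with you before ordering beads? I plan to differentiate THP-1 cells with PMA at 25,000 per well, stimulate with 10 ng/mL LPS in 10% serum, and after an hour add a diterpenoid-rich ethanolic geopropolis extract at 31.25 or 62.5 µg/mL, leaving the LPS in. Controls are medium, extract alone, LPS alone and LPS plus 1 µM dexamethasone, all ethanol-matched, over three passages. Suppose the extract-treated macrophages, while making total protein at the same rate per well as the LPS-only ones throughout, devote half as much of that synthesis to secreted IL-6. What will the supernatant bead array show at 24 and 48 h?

I start from what bead arrays were built for, which is soluble cytokine in serum or culture medium. They rely on accessible epitopes, little stray fluorescence and concentrations within the standard curve. Could a resinous extract spoil the first two? Its constituents can bind proteins or fluoresce, but I have at most 62.5 µg/mL against roughly 4 mg/mL of serum protein, followed by dilution and washing. Interference large enough to hide a twofold difference seems unlikely.

I also wonder whether IL-6 made before the extract arrives would blur the comparison. However, very little is secreted in the first hour, and IL-6 is stable enough in medium for the supernatant to reflect cumulative output. The range deserves a little more attention, since these cells could reach roughly nanograms per millilitre, near the top of many kits. An ordinary dilution, such as tenfold, deals with that.

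With equal total synthesis per well and half the share going to secreted IL-6, I expect the array to show about half the LPS-only concentration at both 24 and 48 h, at whichever dose meets your supposition. Even if production tails off after the first day, that ratio should persist.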